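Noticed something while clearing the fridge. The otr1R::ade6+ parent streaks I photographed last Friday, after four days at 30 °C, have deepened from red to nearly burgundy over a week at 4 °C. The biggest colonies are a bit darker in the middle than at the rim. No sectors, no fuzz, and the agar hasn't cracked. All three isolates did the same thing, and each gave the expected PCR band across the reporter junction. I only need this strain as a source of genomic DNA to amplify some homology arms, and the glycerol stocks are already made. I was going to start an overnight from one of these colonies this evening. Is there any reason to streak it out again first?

No, go ahead and start the overnight. The red pigment normally deepens in the fridge, and big colonies are darker in the middle because the oldest, most adenine-starved cells are there. A week at 4 °C is fine for viability, and color has no bearing on amplifying your homology arms.

Pick from the edge of a well-separated colony into 5 to 10 ml of YES and shake at 30 °C. The usual adenine supplement (225 mg/l) helps growth and keeps pigment down. Refrigerated cells can lag, so use a generous inoculum and allow a few more hours if the culture looks thin in the morning.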